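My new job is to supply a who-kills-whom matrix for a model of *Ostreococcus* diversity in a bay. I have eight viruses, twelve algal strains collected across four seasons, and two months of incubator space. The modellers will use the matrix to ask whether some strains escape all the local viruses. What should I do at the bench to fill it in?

The zeros will carry the argument, and they'll be used far from the conditions that produced them. A blank in one laboratory test can mean either that an interaction is impossible or that this test doesn't show it. Once it becomes a number in a model, nobody can tell which.

If I simply watched flasks for collapse, I would probably supply too many zeros, especially for the less susceptible strains. The model could then find refuges from infection that my method had created.

In this alga, soft agarose can reveal lysis that liquid doesn't, and now and then liquid reveals some that plates don't. With the cause unresolved, I can't say which better represents the bay, or apply a correction factor.

I'll therefore test all 96 pairs both ways, matching lysates, starters, light and temperature. Lawns in 0.15% agarose get duplicate 3 µl spots and a reading on day seven. Flasks get 10^6 cells and 10^7 particles per ml, with fifteen days of fluorescence relative to controls. Mismatches get repeated with a dilution series. The modellers will receive one matrix per format, with assay-dependent pairs flagged and a request to run their analysis on each.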